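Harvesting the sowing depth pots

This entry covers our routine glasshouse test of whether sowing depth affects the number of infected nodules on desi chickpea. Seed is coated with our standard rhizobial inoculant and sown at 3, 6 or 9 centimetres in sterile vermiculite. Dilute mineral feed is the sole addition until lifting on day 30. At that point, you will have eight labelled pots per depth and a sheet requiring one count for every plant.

Splitting nodules and looking for pink is the standard score, although it can overcount in cytokinin-treated chickpea, where mature pseudonodules may be pink without rhizobia. Such material needs stained sections to show infected cells, whatever its colour. Our depth pots get mineral feed alone, so that concern does not apply and you should score by colour as usual.

1. Wash each root system over a sieve, because detached nodules still belong in its count.
2. Have a colleague code the labels, so that expectations about depth do not influence borderline calls.
3. Count nodules on both the taproot and the laterals, because their distribution may vary between plants.
4. Halve each nodule while fresh and score a pink or red centre as infected. Prompt reading matters because the colour deteriorates after harvest.
5. Tally white, green and rotten nodules separately, since immature or senescent tissue may lack pink despite infection.
6. Compare pink counts per plant across depths with pots as replicates, because plants sharing a pot are not independent.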